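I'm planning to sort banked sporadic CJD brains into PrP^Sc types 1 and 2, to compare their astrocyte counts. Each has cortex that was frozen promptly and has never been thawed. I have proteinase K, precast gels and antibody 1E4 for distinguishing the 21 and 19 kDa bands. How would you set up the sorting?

Most people would worry about degradation in storage, but prompt, unbroken freezing makes that unlikely. My concern is that group membership will hang on one measured size, since different molecules of equal size get recorded as whichever was anticipated. Leaves given an incomplete beet pigment pathway, for instance, make gomphrenin I, which passes for betanin because their masses match.

Your ambiguous size is 19 kDa. Though documented in few brains, type 1 can show that band with 1E4 after 5–10 µg/ml proteinase K, as can protease-sensitive abnormal PrP. Gentle digestion could thus put type 1 brains in your type 2 group and blur any astrocyte difference.

Sort only by the band that survives above 25 µg/ml. Run 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, with a duplicate 3F4 blot. Read where known type 1 gives 21 kDa, known type 2 gives 19 kDa and non-CJD brain gives nothing, normally from 50 µg/ml upward.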